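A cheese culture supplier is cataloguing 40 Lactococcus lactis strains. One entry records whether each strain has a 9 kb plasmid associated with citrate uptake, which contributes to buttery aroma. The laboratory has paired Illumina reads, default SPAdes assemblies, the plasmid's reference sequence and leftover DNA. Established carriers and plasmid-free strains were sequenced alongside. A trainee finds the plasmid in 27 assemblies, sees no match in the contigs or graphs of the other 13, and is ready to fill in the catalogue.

**1. What would be wrong with entering "absent" for those 13 strains?**

It could label true carriers as lacking the plasmid. SPAdes sometimes loses a whole plasmid although the reads contain enough to reconstruct it. The empty graph adds no independent support, because it went through the same simplification as the contigs. Removal of sequence with unusual coverage may be responsible, but that is unproven. Deep sequencing and success in 27 other strains do not exclude the loss. For now, 27 is a minimum, and the other entries should read "not detected in the assembly".

**2. What should the trainee do with each of the 13?**

The essential step is to examine the reads. He should trim them and align them to one reference containing both the plasmid and that strain's contigs, which exposes shared sequences as ambiguous. He then calculates two values.

Breadth = covered plasmid bases / plasmid length.

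Relative depth = median plasmid depth / median chromosomal depth.

This procedure comes without validated cutoffs, so he must derive them by treating the established carriers and plasmid-free strains identically. He should also reassemble the reads with plasmidSPAdes and repeat the search, particularly where mapping is positive. Another assembler or different k-mer sizes may help too.

**3. How do the results become catalogue entries?**

A strain is a carrier if reads span nearly the whole plasmid at a depth resembling that of known carriers. This holds even if plasmidSPAdes finds nothing, since that program misses plasmids whose coverage resembles the chromosome's. Reads on insertion sequences alone do not establish carriage, and a very faint signal could mean contamination or carriage by a few cells. PCR on the leftover DNA should resolve unclear cases.

Where sufficiently deep reads give no plasmid-specific coverage, he enters "not detected in the reads". The plasmid could still have been lost during culture, extraction or library preparation.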